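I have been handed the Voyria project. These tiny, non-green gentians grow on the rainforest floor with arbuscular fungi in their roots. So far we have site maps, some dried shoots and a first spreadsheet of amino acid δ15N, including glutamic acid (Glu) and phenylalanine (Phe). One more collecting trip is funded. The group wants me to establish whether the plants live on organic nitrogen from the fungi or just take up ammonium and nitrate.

My first decision is what to compare. I cannot treat Phe as a fixed baseline, as I would in an animal. A plant living on fungi can carry Phe some 10–20‰ heavier than its partner's, possibly through deamination for phenylpropanoid synthesis, while Glu stays about where the fungus raised it. Both end up high, so TP = (Glu − Phe + 8.4)/7.6 + 1 could return a trophic position of 1 or less despite fungal feeding. I need to keep them apart.

On the trip, I will mark replicate plots of about 2 × 2 m, each containing Voyria and several autotrophs. I will match organ and stage as closely as possible, choosing young shoots without fungus, because lignified stalks may read a few per mil higher.

For every plot, I will compute εGlu as Voyria Glu minus mean autotroph Glu, and εPhe likewise. Then I will subtract the fungal value from the Voyria value for each compound.

Pure hyphae would be best but will be hard to get. Heavily colonised roots are a rough substitute. Failing those, I can set fungal Glu to autotroph Glu + 6.5‰ and fungal Phe to autotroph Phe − 0.7‰, although that merely reuses my references and supplies no independent evidence.

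I will report support for organic uptake if both ε values clearly exceed the reference variation and the rise over the fungus is larger for Phe. For arbuscular partners, I can loosely expect ε around 9‰, and εPhe need not be the larger. Values around zero would offer no support, though inorganic uptake might have diluted a signal.

The evidence behind this is sparse, especially for fungal offsets. I will check that any measured fungus has a TP near 2–3 and see whether bulk δ13C, δ15N and nitrogen concentration agree. I will claim nothing about carbon or degree of dependence, and I would need tracers to prove transfer.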